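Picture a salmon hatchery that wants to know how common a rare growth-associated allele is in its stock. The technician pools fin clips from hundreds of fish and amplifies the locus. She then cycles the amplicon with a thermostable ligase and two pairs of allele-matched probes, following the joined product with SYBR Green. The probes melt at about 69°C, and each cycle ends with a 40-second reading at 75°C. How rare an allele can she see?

That depends heavily on those 40 seconds. You might assume that nothing joins at 75°C because the probes have melted. Yet the enzyme is still working, and it probably seals probes during fleeting contacts with wild-type DNA or one another. Every false product becomes a template, so pools without the allele light up early. Ten unnecessary seconds can cost roughly threefold in sensitivity, with no warning from amplification efficiency.

She should therefore use the briefest dependable reading, perhaps 15 to 30 seconds. She should also trim one probe per strand to melt at 65–67°C, keeping its partner at 69–70°C.

Now we can answer her question. For each hold time, she fits standards to Ct = a + b × log10(frequency) and runs about 25 wild-type samples, whose threshold cycles have mean m and standard deviation s. Her detection limit is 10^((m − 3s − a)/b). Replace 3 with 10 for quantification. The size of this effect has not been widely tested, so she lets her own lowest limits choose the program.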